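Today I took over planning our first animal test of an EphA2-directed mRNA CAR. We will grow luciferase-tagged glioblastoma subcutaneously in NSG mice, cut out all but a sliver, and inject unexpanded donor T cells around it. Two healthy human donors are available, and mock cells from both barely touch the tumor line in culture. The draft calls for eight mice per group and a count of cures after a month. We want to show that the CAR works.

I should make tumor burden over days 2–8 our primary endpoint and demote cures to secondary. Despite the culture results, unexpanded mock cells may eliminate 80–100% of these slivers, leaving almost no room for improvement. The CAR should act early, whereas mock regression tends to begin around day 8.

I'll require about 90% resection and set a postoperative signal cutoff. We'll image then and every other day through day 8, comparing changes in log bioluminescence within each donor. I want saline, mock and irrelevant-CAR arms, and our product must beat both cell controls.

Group size should be 16(σ/Δ)² + 1, with σ the standard deviation of the change and Δ the effect sought. Eight mice would only cover an effect of about 1.5 standard deviations.

I'll also propose five days of expansion, which may lessen background cures and graft-versus-host disease.

Support for these expectations is limited, and the timing is unverified for unexpanded cells or single doses. Before locking the window, I'll pilot both donors for σ, CAR persistence and the start of mock regression.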